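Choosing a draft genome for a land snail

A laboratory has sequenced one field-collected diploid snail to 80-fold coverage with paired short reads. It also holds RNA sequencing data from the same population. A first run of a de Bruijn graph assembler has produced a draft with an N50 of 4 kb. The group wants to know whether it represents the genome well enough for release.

A low N50 can signal more than broken continuity. At roughly 1% heterozygosity and above, a shattered assembly may carry about 50% surplus length while lacking real sequence. Size filtering merely conceals this. Of the following steps, the third matters most.

1. Derive haploid size and heterozygosity from the k-mer spectrum of the unassembled reads.

2. Run several settings, including consecutive values, because failure can be sudden. Sum lengths above 200 bp and above 1 kb. A wide gap is a warning.

3. Align the reads to every draft, remove duplicates, call variants, and compute SNPs divided by length. An oversized draft with too little heterozygosity is expanded, because reads align to their own allele. Favour contiguous drafts that agree with step 1.

4. Where a trusted reference exists, align to it and calculate the expanded fraction as [A − R(1 − m)]/A. Here A is draft length, R is reference length, and m is the fraction of the reference missing.

5. Tally predicted genes with no transcript or protein support, which can multiply severalfold in shattered drafts. Few BUSCO duplicates offer little reassurance, since broken copies may be classed as fragmented or missing.

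6. Compare important gene families with the best draft, matching at 98% identity and counting each reference base once. Relax to about 80% to find collapsed paralogs. Longer regions with less depth and heterozygosity suggest expansion, and the opposite suggests collapse. Low depth with high heterozygosity may mean both, so examine repeats.

7. Test functional enrichment between drafts with a common 1 kb cutoff and false-discovery correction. Since the reads are identical, significant differences are technical. Even contiguous drafts can show them, and opposing errors can cancel in total length.

These rough magnitudes rest on limited evidence, so locate the failing settings for each dataset. The procedure is untested for inbred, haploid, long-read, or deliberately phased assemblies.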